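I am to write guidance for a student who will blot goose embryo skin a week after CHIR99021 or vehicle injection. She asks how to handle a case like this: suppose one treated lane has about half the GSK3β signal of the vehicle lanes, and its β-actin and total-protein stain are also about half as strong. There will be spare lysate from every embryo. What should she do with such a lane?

I know this drug can lower total GSK3β in embryonic goose skin, and a week is within the period when it does. That would matter if the GSK3β band were weak relative to an independent measure of loading. I would then warn her against calling it a bad lane.

Here, though, actin and the stain are down by the same proportion. Half the GSK3β divided by half the reference gives the same normalized value as vehicle. The stain also shows that the shortage extends across the lane's proteins, so this is more than a change in actin. Less protein reached that part of the membrane, and the ordinary technical reading is right.

It could be underloading or poor transfer, and I don't need to settle which before advising her. The faint lane is no evidence that the drug reduced GSK3β, nor that the injection failed.

I will tell her to recheck the lysate's protein concentration, rerun it beside vehicle samples at matched loading, and confirm even transfer with the stain before interpreting the bands.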